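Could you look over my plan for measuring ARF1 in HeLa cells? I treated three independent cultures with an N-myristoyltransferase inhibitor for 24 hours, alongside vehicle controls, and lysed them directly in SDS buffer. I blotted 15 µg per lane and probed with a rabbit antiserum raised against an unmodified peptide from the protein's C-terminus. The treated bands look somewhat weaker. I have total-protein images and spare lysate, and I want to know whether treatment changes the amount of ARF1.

Ordinary densitometry will answer this. Myristoylation becomes a detection concern when a serum was raised against an unmodified peptide at or near the N-terminus. Such a serum can nearly miss the lipidated protein, even after SDS treatment, so a change in modification can look like a change in abundance. Your serum binds the C-terminus, far along the unfolded chain from Gly2, and should recognize both forms alike. You do not need special modified and unmodified standards.

1. Run a twofold dilution series of the spare lysate to confirm that 15 µg falls within the linear range for both antibody and stain.
2. Measure each ARF1 band on an unsaturated image and subtract local background. If the two forms resolve, include both.
3. Divide each value by the total-protein signal in its lane.
4. Divide each treated value by its matched vehicle value, and report all three ratios with their mean and spread.

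If the decrease is consistent across cultures, you can read it as less ARF1 relative to total cell protein.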